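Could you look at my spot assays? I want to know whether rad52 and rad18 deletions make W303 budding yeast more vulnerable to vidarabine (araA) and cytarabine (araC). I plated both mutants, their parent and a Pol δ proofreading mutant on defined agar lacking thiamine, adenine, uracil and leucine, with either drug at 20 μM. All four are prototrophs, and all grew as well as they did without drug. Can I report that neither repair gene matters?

That report would mistake unactivated drugs for dispensable repair genes. Yeast barely performs the first phosphorylation of these nucleosides, so your mutants have hardly been challenged. Uptake is adequate on your medium, and importing a transporter would leave the real block in place.

Give every strain two human kinases: adenosine kinase (ADK) for araA and deoxycytidine kinase (DCK) for araC. Include both, because DCK handles araA poorly. The pair is sufficient in W303, although that division of labour is inferred from substrate preferences.

Integrate them together at LEU2, with ADK under the TEF1 promoter and DCK under the ADH1 promoter, keeping the strains prototrophic and your medium unchanged. Titrate each drug from around 10–20 μM, spotting threefold dilutions and watching for five days. Include a kinase-free strain, and pick a dose that spares the engineered parent but inhibits the engineered proofreading mutant.

Then score rad52 and rad18. Blot for both kinases before interpreting differences, and check that gemcitabine inhibits the parent and proofreading mutant about equally.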